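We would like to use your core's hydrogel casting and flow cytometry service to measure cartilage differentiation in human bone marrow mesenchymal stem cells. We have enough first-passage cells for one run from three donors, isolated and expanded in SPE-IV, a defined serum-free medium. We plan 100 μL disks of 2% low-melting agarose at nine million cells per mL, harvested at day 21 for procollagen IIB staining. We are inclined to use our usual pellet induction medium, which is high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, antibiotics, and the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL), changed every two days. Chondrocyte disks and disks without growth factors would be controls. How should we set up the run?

A medium that works for pellets may be only marginally sufficient in agarose. Pellet cells receive survival signals from immediate neighbors and share concentrated secreted factors. At nine million cells per mL, cells sit roughly 50 μm apart in a gel that offers almost no adhesion. These cells would simultaneously lose the support of SPE-IV and enter a medium with no listed albumin, lipids or proline. Insulin and the induction factors may compensate in part, but an extra loss of just 10% daily leaves about 11% of the cells at day 21. Chondrocytes tolerate isolation in agarose well, so that control could look healthy while the stem cells die.

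Diffusion is less worrying. A 100 μL disk is only a few millimeters thick at most, and 2% agarose admits proteins of this size within hours to a day. Each disk holds 900,000 cells, which a few milliliters of high-glucose medium can feed for two days. Casting should also be harmless, since low-melting agarose stays liquid at 37 °C.

Recovery for cytometry will be incomplete, but even a tenth of the starting cells gives 90,000, enough for intracellular staining. The difficulty would come from heavy earlier death, when a high procollagen IIB percentage could describe a small, selected group of survivors. Survival is therefore the risk that remains. Its size is uncertain, but a single run with a single endpoint leaves no chance to recover.

Cast the disks as proposed, but divide each donor's disks between the usual induction medium, with standard proline at 40 μg/mL, and SPE-IV carrying the same induction supplements and growth factors. SPE-IV may preserve survival better, although it could favor proliferation, so each base needs its control without BMP-2 and TGF-β3, alongside the chondrocytes. Use smaller disks throughout if cells are limiting. As the second precaution, stain slices for live and dead cells around days 3 and 21, so that each procollagen IIB percentage can be read against the number of surviving cells.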